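A system with little to do can conceal considerable weakness. Liver cancer cells fed glucose may barely respond to antisense drugs that injure mouse liver, probably because glucose lets them get by with damaged mitochondria. Substituting galactose makes them depend on those mitochondria, and the toxicity becomes clear.

Likewise, steroid-treated zebrafish larvae can have intact-looking muscle although their wasting genes are active. They probably swim too little to tear it. Brief warming sets them swimming, and fibres detach. In both assays, a reassuring result depends on the subject having been spared a challenge.

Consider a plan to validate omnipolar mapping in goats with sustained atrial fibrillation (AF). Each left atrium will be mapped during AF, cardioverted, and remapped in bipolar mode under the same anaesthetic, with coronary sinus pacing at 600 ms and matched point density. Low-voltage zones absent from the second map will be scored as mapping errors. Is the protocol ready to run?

The reference relieves the tissue of work, and anything that fails only when worked hard will then pass as healthy. Slow pacing is the counterpart of the glucose medium and the idle larva, while rapid activation is the missing challenge. Any muscle that loses voltage only at high rates would be counted against the mapping method. In human persistent AF, about nine in ten zones missing at 600 ms reappear at 250 ms. Goats may differ in both the proportion and the rate required.

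The protocol therefore needs a fast reference, since the slow one cannot by itself identify an error. Map at 600 ms first, because rapid pacing can restart AF. Then pilot 250 ms with identical site and settings, checking 1:1 capture and blood pressure. Using one voltage threshold throughout, classify each AF zone as fixed (low at 600 ms), functional (low only with fast pacing) or unconfirmed (normal at both).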